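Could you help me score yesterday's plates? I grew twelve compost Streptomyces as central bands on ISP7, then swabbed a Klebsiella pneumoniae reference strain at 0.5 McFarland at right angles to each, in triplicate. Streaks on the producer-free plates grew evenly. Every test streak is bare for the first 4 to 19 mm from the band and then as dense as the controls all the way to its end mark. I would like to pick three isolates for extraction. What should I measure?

Measure the clear gap beside the producer and rank the isolates on that.

The gap misleads when an indicator grows close to the producer but thins or disappears farther out, because the measurement stops before reaching the inhibited stretch. This paradoxical pattern has been seen with your combination of organisms and medium, so the outer part of each streak matters. However, your streaks each have one bare stretch starting at the band, followed by growth matching the controls to the end. The gap therefore captures all the visible inhibition.

1. Lay a ruler along each streak and measure from the producer's edge to the start of growth, to the nearest millimeter.
2. Calculate the mean and range of the three replicates for each isolate.
3. Take the three isolates with the largest means forward. If third and fourth place differ by less than the replicate spread, treat them as tied.

Gap length also depends on diffusion and the amount of compound produced, so leave conclusions about potency until later. You can score these plates as they stand.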